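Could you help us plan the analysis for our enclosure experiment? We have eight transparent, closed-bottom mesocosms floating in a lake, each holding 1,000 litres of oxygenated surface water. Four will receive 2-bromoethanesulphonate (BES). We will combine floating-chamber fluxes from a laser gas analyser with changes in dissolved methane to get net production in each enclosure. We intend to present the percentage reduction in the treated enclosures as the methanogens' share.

That percentage could badly understate their share. In sunlit water containing oxygen, BES can drive additional methane production larger than the entire untreated rate. Your contrast measures inhibited methanogenesis minus this addition, so even fully inhibited methanogens could leave no visible reduction. I would plan as follows.

First, make direct detection your priority. Sample every enclosure before dosing and at the finish for methanogen mcrA and 16S rRNA genes and transcripts. Sensitive negative assays in the untreated enclosures would point to a small role. Expression alongside reduced production under BES would support involvement, but give no percentage.

Second, measure methane and oxygen repeatedly during day one, and test for a change in either direction, using enclosures as replicates.

Third, use the same RNA to compare the pigment synthesis reductases DPOR and COR, normalized to recA. Higher expression under BES would warn that phototrophs are responding, although their role in making the methane is unproven.

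Finally, repeat later in the season, since the response is variable. Label your plotted contrast "net effect of BES".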